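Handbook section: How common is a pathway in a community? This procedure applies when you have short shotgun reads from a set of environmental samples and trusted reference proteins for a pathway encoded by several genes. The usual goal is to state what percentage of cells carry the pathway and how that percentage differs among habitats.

Genes that always travel together should be equally abundant once length and copy number are accounted for. Counting just the signature enzyme forfeits this check, and stray short-read matches can inflate it by an order of magnitude.

1. Pick at least three required genes that co-occur in genomes. Exclude those shared with other pathways, which need not agree.

2. Search each separately, and divide hits by length and average copies per carrier. Divide again by the mean hits per length of several universal single-copy genes to obtain a fraction of cells.

3. Compare partners within samples. Gaps beyond counting noise and single-copy variation signal trouble.

4. List each gene's best-hit taxa by habitat, and recount those supported by every subunit, because real carriers contribute them all.

5. Tighten the identity cutoff for any excess and look for convergence. This tests the false-match explanation, which is otherwise only an inference.

6. Require unanimous trends, since two genes can share one background.

7. Report all values if conflict remains. Lean toward low, taxonomically believable ones, remembering that sparse references can undercount.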